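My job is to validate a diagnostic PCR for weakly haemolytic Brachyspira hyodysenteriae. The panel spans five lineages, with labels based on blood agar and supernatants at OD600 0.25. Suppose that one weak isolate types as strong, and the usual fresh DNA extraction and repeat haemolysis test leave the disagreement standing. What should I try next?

My benchmark measures several lineages at just one setting. Whatever works best away from that setting will score too low, however often I repeat it. I'm reminded of UBIAD1, the enzyme that makes vitamin K2. In crude membranes, a magnesium-rich buffer flatters its short substrates and suppresses use of the long one, and no one knows why.

Here the early harvest could be penalising one strain. I'd then count a correct PCR result as a miss, and perhaps redesign good primers.

The direction to try comes from the organism itself: some isolates weak on agar and at 0.25 are fully haemolytic around 0.55. I'll assay independent cultures at both densities, with matched strong and weak controls, all the more urgently if this isolate lies outside the usual weak lineage. If it catches up, I'll relabel it strong and density dependent. If it remains clearly low at both and isn't still rising, the weak label stands and the miss counts against the PCR.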